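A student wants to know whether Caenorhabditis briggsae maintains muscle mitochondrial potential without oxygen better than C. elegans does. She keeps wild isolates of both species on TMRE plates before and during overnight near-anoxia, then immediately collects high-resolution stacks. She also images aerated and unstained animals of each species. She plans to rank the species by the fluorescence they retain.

Exclude bright TMRE puncta wherever they occur, and count them separately, before ranking the species.

**Question 1. Why could average brightness give the wrong ranking?**

Hypoxic C. elegans, even wild type, form mitochondrial protein aggregates that take up TMRE stain. These can lift the average while the surrounding mitochondria depolarize. A species that forms more aggregates could therefore appear better protected.

**Question 2. How should she obtain her numbers?**

She should subtract unstained background and outline mitochondria, faint ones included, in single slices. Using fixed settings tuned on blinded annotations, she detects compact spots that outshine the adjoining mitochondrion, pads them by one resolution width and discards those pixels. She divides each worm's remaining median by its species' same-day aerated value, and tabulates puncta per field and area removed.

**Question 3. What remains uncertain?**

C. briggsae may lack puncta, so she should look before excluding anything. The size of the bias is also unknown, so she should rank both with and without exclusion. An aggregate reporter helps distinguish aggregates from polarized fragments, and FCCP should collapse the signal she keeps.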